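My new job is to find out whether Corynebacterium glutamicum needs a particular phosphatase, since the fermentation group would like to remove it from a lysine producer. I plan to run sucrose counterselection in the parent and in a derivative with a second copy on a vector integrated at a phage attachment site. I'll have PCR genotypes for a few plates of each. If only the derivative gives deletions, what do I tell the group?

A quick verdict of "essential" would mistake a mutant I couldn't isolate for one that can't live, and might cost the group its strain. In Mycobacterium smegmatis, a relative, a pdtaS deletion made with a second copy grows almost normally after that copy goes. Whether my phosphatase is like that needs a test.

I'll confirm that the integrated gene is the only intact one left, then try to displace it with an empty vector for the same site, marked with another resistance. The same mass of that vector carrying the phosphatase goes into a parallel transformation. That control matters most, because without it a blank plate might just mean that swapping doesn't work in this host.

I'll select only for the new resistance, wait for stragglers, screen for loss of the old marker, and check nulls by PCR and Southern blot. Then I'll compare verified swaps per microgram.

If both vectors fail, I'll troubleshoot or try regulated depletion. Very rare nulls get sequenced for suppressors. If only the control swaps, I'll advise keeping the gene. If yields match, I'll hand over the null for growth and lysine measurements.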